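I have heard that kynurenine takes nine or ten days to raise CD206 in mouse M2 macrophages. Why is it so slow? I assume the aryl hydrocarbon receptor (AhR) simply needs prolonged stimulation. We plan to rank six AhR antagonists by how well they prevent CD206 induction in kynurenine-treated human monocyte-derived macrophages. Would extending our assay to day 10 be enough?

In GM-CSF-grown mouse cells, the late response requires conversion: inhibiting kynurenine 3-monooxygenase (KMO) blunts it, and deleting kynureninase abolishes it. That much is established. Quinolinate bypasses both blocks and is the best candidate for the active product, but bypass does not exclude 3-hydroxyanthranilate. Human cells need their own test. Read vehicle, kynurenine and quinolinate (20 µM each metabolite) on days 7 and 10, with and without the KMO inhibitor UPF648, confirming viability and reduced quinolinate production. Use this assay to rank antagonists of kynurenine's direct action only if its response survives that block.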